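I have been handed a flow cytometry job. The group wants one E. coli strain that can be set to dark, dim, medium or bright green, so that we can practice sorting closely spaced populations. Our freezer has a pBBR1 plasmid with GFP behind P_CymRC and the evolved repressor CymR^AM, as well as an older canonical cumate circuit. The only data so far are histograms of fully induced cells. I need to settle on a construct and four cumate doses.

If I simply took the evolved plasmid, I could label a population dark when it is already making GFP, and find my intermediate settings squeezed into a small span of doses. CymR^AM carries S110G and A171V, which increase sensitivity to cumate but weaken the off state on pBBR1, even in E. coli. That happens inside the cell, so it applies to a cytometer as much as to a plate reader.

My main job is therefore to change the repressor back to Ser110 and Ala171. A171V does the most harm, but S110G also causes leak alone, so I will revert both. P_CymRC, the codon optimization and the rest of the cassette stay. I expect this version, CymR^GV, to be tighter than either parent.

That expectation rests on one backbone in two species, so I will check it.

1. I will put all three circuits on the same backbone in our strain. If the order is unexpected, I will swap the residues in both directions to separate protein effects from promoter and codon effects.

2. I will run solvent alone and cumate from a few micromolar to about 200 µM, extending the series if there is no plateau. I will record median fluorescence alongside nonfluorescent cells. For a bulk cross-check, I will use (fluorescence − blank fluorescence)/(OD600 − blank OD600). Baseline, maximum and graded range each get their own assessment.

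3. I will blot uninduced cells, then express an enzyme in a strain lacking it and compare uninduced product with an enzyme-free control. Some activity may remain. If it matters for our use, I will try a single chromosomal copy and retest.

4. Should we later study the cells' physiology, I will compare an empty circuit with the bare backbone, each with and without cumate, because the repressor itself may affect the host.

The four settings will come from the rebuilt circuit's curve.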